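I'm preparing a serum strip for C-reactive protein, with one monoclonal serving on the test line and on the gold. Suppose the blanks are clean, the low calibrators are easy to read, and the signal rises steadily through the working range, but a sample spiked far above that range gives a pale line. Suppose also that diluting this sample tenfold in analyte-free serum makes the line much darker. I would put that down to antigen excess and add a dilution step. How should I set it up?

Your reading is right. This is the classic high-dose hook, and dilution is the remedy.

Strips that use one antibody twice can have a separate problem, in which adding conjugate weakens the line. That happens in lumpy skin disease and foot-and-mouth disease virus tests, though findings vary from lab to lab, so any change of conjugate dose needs checking on the strip concerned. Your line, however, fades only at extreme antigen levels and returns on dilution in the same matrix. It improves as the detector available per antigen rises, which gives you no reason to cut the gold.

1. Keep the antibody loading, conjugate optical density, volume per strip and reading time as they are.

2. Run calibrators in analyte-free serum, in duplicate, from zero to beyond the highest concentration you expect. Mark the range over which the signal climbs steadily, and quantify only within it.

3. Test each unknown neat, at 1:10 and at 1:100. Make each step by mixing 20 µL with 180 µL of analyte-free serum, so that the matrix stays constant.

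4. Include a blank and a weak positive in every run, and repeat any strip whose control line fails.

5. Compare neighboring dilutions. If a visible line holds steady or darkens on dilution, the more concentrated sample is above range. Continue diluting until a further step clearly lowers the signal.

6. Read a dilution that lies on the rising part of the curve and multiply by its dilution factor. For example, a reading of 2 mg/L at 1:100 would mean 200 mg/L in the original serum.

7. Confirm with one more twofold dilution, which should give about half the measured concentration, or 1 mg/L in that example.

Write these dilutions into the procedure and carry on with your present conjugate.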